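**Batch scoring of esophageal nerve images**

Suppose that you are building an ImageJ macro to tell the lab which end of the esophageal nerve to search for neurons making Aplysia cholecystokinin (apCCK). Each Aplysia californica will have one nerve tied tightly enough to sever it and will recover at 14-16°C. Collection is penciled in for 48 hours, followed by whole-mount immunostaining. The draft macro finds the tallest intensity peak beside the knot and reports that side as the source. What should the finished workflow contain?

A peak finder would report no source, or pick one from noise. In this preparation, apCCK does not detectably build up on the gut side. The signal is a loss on the ganglion side, and 48 hours is too early to rely on it.

1. **Move fixation to three days after surgery.** Experience at the bench is that nothing changes after one day and results vary after two. Have the macro flag earlier samples.
2. **Keep the opposite nerve intact.** Fix and stain both nerves together, attached to the buccal ganglion, so that each animal supplies its own measure of normal brightness.
3. **Acquire images at identical settings.** Turn off automatic exposure and do not rescale images individually, since either could hide the loss.
4. **Draw four regions.** Outline the nerve on each side of the knot, and outline the two corresponding stretches of intact nerve. Record which end faces the ganglion, because the interpretation depends on it.
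5. **Measure the mean gray value.** For each side, calculate R = mean of the tied region / mean of the matching intact region. A value near 1 means little change, and a value consistently below 1 across animals means loss.
6. **Report both ratios.** If one side fades, flag the other as the likely source. If one brightens, flag that side. If neither changes, suggest a longer wait. If both fade, flag possible injury or mixed origins and leave the call to backfills.
7. **Confirm the flagged source.** Backfill toward it by holding the cut nerve end in 5% biocytin in water for 48 hours at 4°C, then immunostain. Use several preparations, since any one may lack double-labeled cell bodies.

Expect a reduced ratio on the ganglion side and a ratio near 1 on the gut side. For that pattern, have the macro report that most stained axons appear to arise peripherally, and direct the search to the gut.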